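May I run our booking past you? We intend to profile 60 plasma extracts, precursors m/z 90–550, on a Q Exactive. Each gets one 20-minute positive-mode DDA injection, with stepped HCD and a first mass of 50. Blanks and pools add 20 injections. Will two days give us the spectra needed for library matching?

The count depends on one fragment window serving both small and large metabolites. Where an instrument delivers only part of that window efficiently, covering both takes extra scans or injections.

That can happen on an Orbitrap Fusion, where fragments over about five times the first mass may fade, probably in transmission. Results differ between sites, so Fusion users should test standards and, if affected, start near 85 and budget separately for smaller fragments.

The problem requires that narrow useful range, though, and you're using a Q Exactive, on which starting at 50 works for this sort of profiling. Your 80 injections take about 27 hours, leaving room for calibration and equilibration. Book the two days and run each extract once, from m/z 50.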